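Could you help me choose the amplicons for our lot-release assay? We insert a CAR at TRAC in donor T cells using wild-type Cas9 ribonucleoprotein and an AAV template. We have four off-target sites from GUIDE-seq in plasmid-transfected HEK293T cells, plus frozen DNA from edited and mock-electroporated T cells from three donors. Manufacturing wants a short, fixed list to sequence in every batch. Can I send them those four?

First establish which sites are edited in your T cells, because any omission now will be repeated in every batch. Prolonged plasmid expression usually causes more off-target editing overall, but it does not guarantee a complete list. Tag capture can miss rare breaks, and sites can rank differently when the cells and delivery change. All four hits could be at background in your product while an unlisted site is edited.

1. Search the genome for similar sequences with COSMID or an equivalent tool. Start by allowing up to three mismatches in the 19 bases nearest the PAM.
2. Add the predictions to your four hits, expecting dozens of candidates. Keep them even if they were negative in HEK293T cells.
3. Deep-sequence every candidate in the edited and mock T cell DNA. This is the step that matters most, so check that those samples received the manufacturing nuclease, dose and electroporation. Make new ones if they did not.
4. Use the mocks to set each site's background, and confirm weak signals across donors, including patient material if available.
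5. If any site is edited, try high-fidelity Cas9 before fixing the process. Resequence the affected sites and check that TRAC indels, CAR integration and viability hold up.
6. Build the release assay around the sites confirmed in T cells, whichever source nominated them. Document how candidates were found, how many were tested with each nuclease, and the detection limit.

Until then, negative results at your four sites would show only that those four lack detectable indels. The evidence for missed sites is narrow and does not establish how often they occur, but your frozen DNA lets you check this guide directly. Even the larger panel can omit sites, and large deletions and translocations need separate assays.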